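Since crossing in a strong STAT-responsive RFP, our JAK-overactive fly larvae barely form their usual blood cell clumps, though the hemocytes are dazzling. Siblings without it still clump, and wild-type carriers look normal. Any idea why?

My best bet is that the reporter itself disrupts clumping. Overactive JAK drives it hardest, so very high RFP levels may harm those hemocytes while wild-type carriers look normal.

Alternatively, its STAT binding sites may be soaking up activated STAT92E, leaving too little for the genes that drive clumping, or the insertion or its background may suppress the phenotype.

Cross your JAK mutant to an independent insertion, a binding-sites-only construct if available, and a strong hemocyte RFP without STAT sites. Suppression by sites alone supports titration, by RFP alone suggests toxicity, and by only the original line implicates that chromosome. Match temperature, sex and crowding, and count lamellocytes as well as clumps.

For now, score clumps and measure Socs36E by qPCR in reporter-free siblings, since RFP readings from the altered larvae may be unreliable too. One copy of a weaker reporter may work, but first check that JAK mutants carrying it clump like those siblings.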